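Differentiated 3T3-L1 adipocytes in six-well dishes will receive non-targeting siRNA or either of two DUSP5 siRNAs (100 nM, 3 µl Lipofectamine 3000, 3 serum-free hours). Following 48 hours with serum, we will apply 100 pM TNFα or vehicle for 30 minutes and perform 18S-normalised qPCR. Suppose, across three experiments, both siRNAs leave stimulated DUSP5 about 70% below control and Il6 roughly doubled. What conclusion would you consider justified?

You would be justified in concluding that DUSP5 restrains Il6 mRNA levels during the early response to TNFα in these adipocytes, with partial depletion roughly doubling the stimulated level.

The main alternative to weigh is an off-target effect, since 100 nM is a fairly high siRNA dose and Il6 responds to cellular stress. However, the non-targeting control shares the RNA load, lipid and serum-free period. A sequence-specific artefact would require two different siRNAs to raise Il6 by a similar amount through unintended targets, which is much less likely than their acting through the target they share. Agreement across three experiments also argues against a chance difference in transfection or differentiation.

The timing is suitable. Forty-eight hours is ample for a short-lived protein such as DUSP5 to fall after its message is depleted, and Il6 is induced quickly enough to measure at 30 minutes. A 70% knockdown is good for differentiated adipocytes, and a doubling, about one qPCR cycle, is readily resolved when consistent.

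Report each siRNA separately and analyse ΔCt values with the experiment as the unit of replication. Show the vehicle values alongside, since they will tell you whether knockdown increases fold induction by TNFα or raises basal Il6 as well. Greater nuclear ERK activity is the natural explanation, given DUSP5's function, and can be offered as the proposed mechanism for the transcript effect you measured.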